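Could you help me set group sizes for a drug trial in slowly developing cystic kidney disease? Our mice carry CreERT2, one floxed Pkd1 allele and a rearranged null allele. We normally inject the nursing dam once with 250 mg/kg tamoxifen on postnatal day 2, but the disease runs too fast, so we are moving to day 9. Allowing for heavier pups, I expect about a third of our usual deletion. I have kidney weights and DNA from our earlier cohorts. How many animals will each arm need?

Measure day 9 deletion before calculating group sizes. Measured Pkd1 deletion can drop from roughly a quarter of alleles around day 2 to about 1% after the first week, so your estimate could be tenfold too high. You might have very little disease to treat. The cause is unknown and the late figure is uncertain, so check it in your colony.

1. Pilot every candidate day and dose, measuring Pkd1 itself. Include lower doses on day 2, which may slow the disease more controllably. The response saturates, so a modest reduction may change little.

2. Collect kidneys from Cre-positive flox/+ littermates, because the rearranged null can distort copy counts. Use several litters per condition.

3. Run duplex droplet digital PCR at about 100 ng DNA per 25 µL, with amplicons inside and outside the floxed region. Percent deletion is 200 × (1 − R/R0), where R is the inside/outside ratio and R0 is its wild-type value. Include day 2 and uninduced samples.

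4. Establish the noise in undeleted controls. A ratio standard deviation of 0.02-0.03 equals 4-6 percentage points of deletion. Report anything within that noise as an upper bound that assumes the excised DNA is gone.

5. Confirm every induction age with a recombined-junction assay calibrated against known standards. Excised DNA can persist as circles, which the inside amplicon counts as undeleted.

6. Design the day 9 junction assay for 1% or less. Each 100 ng contains about 17,000 floxed copies, giving about 170 junctions at 1%. Merge wells until you have at least 100 positives, for about 10% counting error.

Then choose a schedule that produces measurable disease, and calculate group sizes from that pilot's variation. Litter can dominate disease measures, so split each litter between drug and vehicle. If day 9 disease is milder, credit developmental stage only if deletion was comparable.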